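A hasty reader takes a bright fluorescent reporter to mean that a gene-silencing hairpin is weak. But long target inserts can leave extra fluorescence, especially when the target site lies far from the fluorescent gene, possibly because translation continues after distant cutting.

Similarly, memory researchers may count calling a lookalike picture "new" as noticing a change. People who never retrieve the original say "new" too, so a forgettable category can seem well discriminated. Both scores respond to something besides their intended subject.

**Exercise**

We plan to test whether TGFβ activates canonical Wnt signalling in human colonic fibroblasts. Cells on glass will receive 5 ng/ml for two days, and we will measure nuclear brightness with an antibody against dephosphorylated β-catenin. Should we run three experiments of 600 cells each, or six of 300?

**Solution**

Six experiments give more independent evidence, but replication cannot remove a second contribution to the score. Here the cell's total β-catenin corresponds to insert length or forgetting. If it rises, nuclei brighten, and six experiments could agree on an activation that never occurred.

TGFβ can increase β-catenin across a fibroblast, including the dephosphorylated "active" pool, without turning on canonical transcription. Reports are mixed, so test your own cells. Unlike the hairpin problem, this needs no new construct, because each cell supplies its own reference. Stain total β-catenin, outline nuclei with DAPI and cells with a whole-cell stain, subtract secondary-only backgrounds, and calculate each cell's nuclear:cytoplasmic ratio. Include APC knockdown, which should raise it, beside non-targeting siRNA. Summarise within each of the six experiments, compare with paired vehicle controls, and confirm with AXIN2 expression.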